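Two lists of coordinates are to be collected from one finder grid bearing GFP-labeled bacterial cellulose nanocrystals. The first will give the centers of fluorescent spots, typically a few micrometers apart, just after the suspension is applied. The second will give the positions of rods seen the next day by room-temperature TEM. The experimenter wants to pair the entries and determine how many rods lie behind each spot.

Let crystal i have position xᵢ in the wet image. Its TEM position is yᵢ = T(xᵢ) + dᵢ, where T converts between instruments and dᵢ is its displacement during drying.

Landmarks or beads determine T. However, evaporation moves each crystal differently and draws some into clumps, leaving every dᵢ unknown. Once displacements approach the spacing between spots, pairing becomes ambiguous. The preparation must therefore make them small.

Drying before both images would achieve this but greatly weakens GFP, and running TEM first damages the sample. What is needed is a medium that restrains separated crystals, sustains fluorescence and transmits electrons. Dilute gelatin meets these conditions.

Equal masses of 2% gelatin and 0.002 mg/mL labeled crystals yield 1% gelatin and 0.001 mg/mL crystals. Incubate this at 45 °C for 15 minutes, cool to ambient temperature, and settle 5 µL on the grid for 2 minutes before blotting. Measure x promptly and y after drying, with no intervening liquid.

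The remaining displacement is not well characterized, so confirm that neighboring positions superimpose before counting rods.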